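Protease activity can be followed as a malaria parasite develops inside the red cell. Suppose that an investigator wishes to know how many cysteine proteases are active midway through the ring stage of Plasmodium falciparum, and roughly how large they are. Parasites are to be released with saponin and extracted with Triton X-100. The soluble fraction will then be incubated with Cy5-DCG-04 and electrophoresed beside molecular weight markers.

Incubate the probe in 10 mM NaOH and 10% DMSO for one hour before adding it to this extract. A tenfold dilution of a 1 mM DMSO stock, made with eight volumes of water and one of 100 mM NaOH, provides these conditions.

Direct dilution from DMSO would inflate the inventory. In its ordinary ethyl ester form, the reagent reacts with an assortment of ring-stage proteins, only a handful of them active cysteine proteases. Alkali noticeably improves its selectivity. Removal of the ester group is the probable reason, though destruction of a reactive contaminant has not been excluded.

Labelling is carried out with 1 µM treated probe for one hour at room temperature and pH 5.5. A parallel sample is exposed to 10 µM ALLN for 30 minutes beforehand, and equal quantities of protein are run on the same gel and imaged for Cy5. Any band that persists in the inhibited sample is regarded as background, even after the alkali step. Only those that disappear should be counted and assigned a size.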